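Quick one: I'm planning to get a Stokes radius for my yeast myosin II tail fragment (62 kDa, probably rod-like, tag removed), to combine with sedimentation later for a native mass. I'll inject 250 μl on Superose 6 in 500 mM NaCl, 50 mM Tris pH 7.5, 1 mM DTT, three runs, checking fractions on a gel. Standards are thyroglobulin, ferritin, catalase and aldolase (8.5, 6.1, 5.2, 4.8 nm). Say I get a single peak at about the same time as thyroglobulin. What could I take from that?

Elution position reports how much of the pore volume a particle can enter, which depends on its hydrodynamic size. The first question is whether the column still discriminates at this size, since everything near the exclusion limit elutes together. Superose 6 fractionates globular proteins up to about 5 MDa, far above thyroglobulin's 669 kDa. On a standard 24 ml column, thyroglobulin elutes at roughly 12–13 ml against a void near 8 ml, so a much larger particle would emerge clearly earlier. The 250 μl load is only about 1% of that bed, and high salt limits ionic retention.

The next question is what else could give the same peak. A compact 62 kDa monomer, at roughly 3.5 nm, would elute after aldolase, and large aggregates would appear in the void. A compact assembly of about ten subunits, or a largely unfolded chain, could elute nearby, however. So could GroEL if expression was bacterial, and its subunit runs near 60 kDa on a gel. It would have to dominate the preparation to explain a single peak, which is unlikely after affinity purification and a band shift on tag removal. Sedimentation will readily distinguish either compact particle from a rod.

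Finally, long rods can elute somewhat later than spheres of equal frictional radius. This limits accuracy, and any percentage error carries into the mass, but it is unlikely to approach the twofold difference between monomer and dimer.

A single peak containing the fragment at this position therefore supports an apparent Stokes radius of about 8.5 nm, suitable for the planned calculation. It fits an elongated molecule, but does not establish shape or subunit number alone, and should not be read as a mass of 669 kDa. With that radius, a monomer would sediment at roughly 1.7 S and a dimer at roughly 3.5 S.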